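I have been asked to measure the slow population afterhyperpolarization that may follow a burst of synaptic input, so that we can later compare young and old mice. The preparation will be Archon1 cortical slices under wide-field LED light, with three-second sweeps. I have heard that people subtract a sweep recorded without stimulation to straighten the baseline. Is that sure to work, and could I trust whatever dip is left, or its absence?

Yes, subtraction is a workable correction, and I do need one. Archon1 slice recordings sink by about 4–5% over three seconds on some such equipment, which could easily pass for a long hyperpolarization. But no, it does not guarantee a small, slow signal. Neither does an exponential fit or a high-pass filter, and nobody can promise me that subtraction beats the fit.

In each field I'll spend the extra exposure on two sweeps without the burst, equal in length and illumination to the real one. I'll log the first one's opening brightness and how much it loses, both in counts and as a percentage. Then I'll subtract it from the burst sweep and from the second quiet sweep, and measure both results in the same post-burst window.

The quiet result estimates my correction error. It misses any distortion from the indicator decaying slowly or the stimulated tissue changing optically. And a flat corrected trace would not prove that there is no afterhyperpolarization.

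If the dip is much larger than my error, I'll keep the settings and correct every field this way. Otherwise, I'll confirm it with whole-cell recordings before starting the age comparison.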